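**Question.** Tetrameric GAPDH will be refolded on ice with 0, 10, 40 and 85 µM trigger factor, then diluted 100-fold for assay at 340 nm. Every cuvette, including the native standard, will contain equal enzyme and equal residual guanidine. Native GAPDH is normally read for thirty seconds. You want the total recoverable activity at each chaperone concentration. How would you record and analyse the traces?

**Model answer.** Inhibition by leftover denaturant is the familiar concern, but it is matched across all cuvettes. The harder matter is that the only timing on offer comes from the sample with nothing left to do. Observation that ends when the fastest case is finished makes stragglers look like losses. Drug-treated Toxoplasma parasites, for example, can be scored as dead because they clear patches in host cells later than untreated ones.

A thirty-second reading would similarly penalise the high-chaperone samples and exaggerate any inhibition of folding. Their subunits can already be nearly native, but rebinding to trigger factor defers assembly in the cuvette. This lag lengthens with chaperone concentration, reaching ten minutes or more.

I would therefore pilot the 85 µM sample, starting at once and reading every 10–15 seconds for a provisional 30–60 minutes, with substrate in excess. I would record every sample until its slope stopped growing, then use a sliding window to locate its steepest sustained linear segment. Yield is that slope divided by the steepest native slope, after subtracting the blank from each.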